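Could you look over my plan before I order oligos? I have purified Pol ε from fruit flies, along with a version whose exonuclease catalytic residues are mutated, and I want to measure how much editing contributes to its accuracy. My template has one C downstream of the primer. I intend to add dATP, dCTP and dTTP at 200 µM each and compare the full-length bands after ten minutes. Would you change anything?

Your only test base is C, which is where the human enzyme hides its proofreading. Under your nucleotide conditions, wild-type human Pol ε reads through C about as well as its exonuclease-dead counterpart, usually adding A. If fly Pol ε does likewise, you could wrongly conclude that editing contributes nothing. Reports differ between labs, and the pattern may not transfer across species, so check all four bases with your own pair.

Order three more templates, carrying a lone A, G or T, and run them without dTTP, dCTP or dATP respectively. Make these your main comparison. Keep the other nucleotides at 200 µM. Dropping to 80 µM is unlikely to rescue C, and physiological levels may erase the contrast everywhere.

Balance the two proteins by activity in a complete nucleotide mix, and use several hundred times more primer-template than enzyme. Replace your endpoint with samples each minute for four minutes. The human protocol uses 37 °C, so check that your protein tolerates it.

Score 100 × full-length / (full-length + stalled), leaving unused primer out. Average if that percentage stays flat as products grow and primer remains abundant. If it climbs, suspect rebinding and use less enzyme.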